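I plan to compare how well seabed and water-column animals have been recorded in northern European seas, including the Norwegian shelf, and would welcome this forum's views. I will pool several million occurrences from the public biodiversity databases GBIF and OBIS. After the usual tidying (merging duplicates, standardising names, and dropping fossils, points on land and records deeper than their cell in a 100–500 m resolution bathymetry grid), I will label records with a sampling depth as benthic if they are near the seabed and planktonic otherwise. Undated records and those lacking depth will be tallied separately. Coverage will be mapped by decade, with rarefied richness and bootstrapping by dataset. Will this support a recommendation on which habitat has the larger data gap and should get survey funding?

Unequal sampling effort is an obvious concern, because a few large monitoring programmes can supply much of the data. Here, though, uneven effort is largely the thing being measured. Rarefaction limits its influence on richness, and bootstrapping by dataset shows how much rests on individual programmes. Missing dates and depths could also differ between habitats, but the separate tallies will keep that loss visible.

Labelling by depth will misplace some animals, such as plankton caught just above the bottom. That blurs the comparison, but probably modestly if the categories are read as the habitats sampled.

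The bathymetry filter acts earlier and less evenly. A grid cell holds one representative depth, while the real seabed lies above and below it. On a slope of ten degrees, depth changes by nearly 90 metres across a 500 metre cell, and Norwegian fjord walls are often much steeper. A correctly recorded grab sample sits on the real seabed, so it has roughly an even chance of being deeper than the grid value if errors are symmetrical. Even on flat ground, tides or rounding can put it over a strict cutoff. A plankton sample at 20 metres over 200 metres of water passes easily.

The filter could therefore delete something approaching half of the valid seabed records with measured depths while sparing most water-column records, though results differ between groups that have measured such losses. Repeatedly sampled stations could vanish entirely. These records would never reach the missing-depth tally, and neither rarefaction nor bootstrapping can restore them. The maps could then show a benthic gap created by the cleaning itself.

As planned, the analysis would not support a funding recommendation. The bias against seabed records is very likely, although whether it reverses the ranking is uncertain. Records deeper than the grid should be retained as benthic candidates, with only those far beyond local relief and positional error rejected. The habitats should then be compared with and without the original filter, and funding recommended on the corrected coverage.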